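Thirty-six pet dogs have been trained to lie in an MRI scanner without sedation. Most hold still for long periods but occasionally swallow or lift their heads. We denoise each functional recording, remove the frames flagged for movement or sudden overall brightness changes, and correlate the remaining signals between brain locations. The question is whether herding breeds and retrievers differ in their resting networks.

We can work out the necessary check from two imaginary dogs. Both drift 0.1 mm per frame when settled. One has large movements in 2% of frames and the other in 40%. Remove those frames, and each averages 0.1 mm.

Their connectivity estimates are nevertheless unequal in quality. Sampling variance scales roughly as 1/n for n retained frames, so the second dog's is about 0.98/0.60, or 1.6 times, as large. Disturbance that outlasts each movement can also bias its correlations. Because mean displacement is identical, it cannot register either difference. It follows that we must also test variables that distinguish these dogs.

For each animal, define d as mean retained displacement, s as frames scrubbed, and p = 1 − s/T, where T is total frames. If T is constant, s and p give equivalent tests.

Choose 1,000 random grey matter voxels, fixed across dogs. For each connection c and each measure q among d, s and p, calculate r = corr(c, q) across dogs at the same site. Call the density of these correlations f.

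If q is unrelated to connectivity, swapping its values among dogs should barely alter f. Repeated permutations thus supply a null density g, and agreement is

A = ∫ min(f(r), g(r)) dr.

Seek A > 0.95 for every measure.

Otherwise, reconsider denoising and confirm that each dog's connectivity values peak near zero with a slightly positive mean. Discard corrupted or irreparably misnormalised scans, and dogs with d > Q3 + 3 × IQR or p < Q1 − 3 × IQR, taking quartiles and interquartile ranges from your sample. Recalculate all three overlaps. For a remaining failure, consider eliminating the smallest p successively until all pass, but prefer new denoising to many eliminations.

Complete this before comparing breeds, and give A before and after exclusions. The threshold is customary and thinly tested even in people, so view f and g directly. Nonlinear or isolated effects can escape it.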